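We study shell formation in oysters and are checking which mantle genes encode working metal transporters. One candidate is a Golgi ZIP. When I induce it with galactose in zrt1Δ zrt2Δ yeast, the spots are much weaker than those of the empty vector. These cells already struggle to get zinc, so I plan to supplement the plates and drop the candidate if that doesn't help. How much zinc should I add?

Try removing zinc first. A Golgi ZIP can apparently overload the cytosol even in this host. If added zinc worsens growth, you might just be stacking two unrelated stresses.

Spot both strains on galactose with and without 20 µM TPEN, a chelator that enters cells, and reduce the dose if the vector strain suffers. The oyster strain must itself grow better with TPEN, since inhibiting the control also narrows the gap. Chelation should not cure an expression burden, so rescue is consistent with zinc transport into the cytosol. This pattern rests on one transporter, so treat failed rescue as unresolved.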